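## Excess ssDNA can hide a RAD51 ATPase defect

The ATPase rate of purified wild-type human RAD51 peaks and then falls as single-stranded DNA (ssDNA) increases. At saturating ATP, at least one variant has nearly twofold lower turnover than wild type at 3 nucleotides per protomer, yet the two have very similar rates with excess ssDNA. Adding plenty of DNA to ensure saturation can therefore make a defective variant look normal.

This happens with 2 μM protein on long circular ssDNA in buffer containing 1 mM magnesium. The cause is unproven: excess DNA could alter the filaments, or something in the DNA stock, such as EDTA, could inhibit the reaction. Allow for the same masking with other DNAs and buffers.

## Compare at 3 nucleotides per protomer

By default, use 2 μM RAD51 with ssDNA at 6 μM nucleotides. A workable way to obtain turnover and Km is to vary ATP at this ratio and fit the Michaelis–Menten equation. Assay strand exchange separately, since a variant with lower turnover can still exchange strands much like wild type.

To check whether excess DNA is acceptable, measure both proteins at 2 μM with 1 mM ATP and 0, 1.5, 3, 6 and 30 nucleotides per protomer. Keep DNA storage buffer low and equal across tubes. Extend the series if rates are still rising or you plan to use more DNA. If wild type falls or the gap narrows, compare at the wild-type optimum. If wild type plateaus and the gap is unchanged, excess DNA within that range is acceptable for that variant.

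## Matching peaks do not establish normal binding

Some slow variants peak at the same ssDNA concentration as wild type, and extra DNA does not lift them to the wild-type maximum. This pattern makes weak binding an unlikely explanation for their low rates. However, peak position is unproven as a test for binding defects. At 2 μM protein, the peak may reflect stoichiometry and miss a moderate loss of affinity.

Even when the peaks match, run an independent binding assay, such as a gel shift, before calling a variant's DNA binding normal. At least one variant with extra negative surface charge coats ssDNA yet runs close to free DNA, so judge a gel shift by how much protein is needed to form complexes, not by how far the band moves.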